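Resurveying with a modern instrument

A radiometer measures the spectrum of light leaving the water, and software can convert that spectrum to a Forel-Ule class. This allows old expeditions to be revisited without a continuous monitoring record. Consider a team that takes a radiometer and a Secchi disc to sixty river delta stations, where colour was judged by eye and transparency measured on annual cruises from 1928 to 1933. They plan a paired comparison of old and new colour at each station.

Pairing controls for location, but it cannot correct for instruments with different ranges. The software can return all 21 classes. The expedition may have carried only the Forel set (1-11), without the Ule set (12-21), and never said so. Unchanged water of class 16 would then seem to have browned by at least five classes.

Before removing outliers, confirm how the old logs numbered their classes. Then take each cruise's turbid samples, starting with Secchi depths of 2 m or less. That threshold rests on little evidence, so adjust it to where high classes are common in the modern data. Calculate n × p, where n is the cruise's number of turbid samples and p is the share of comparable modern samples reaching 12. If many are predicted and almost none were logged, the cruise was probably capped. Heaped 11s or excess blanks add support, although green blooms can also keep turbid water below 12.

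Exclude capped cruises in full, since keeping their clear stations biases the baseline. If too few cruises survive, give up the colour comparison and compare Secchi depths.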